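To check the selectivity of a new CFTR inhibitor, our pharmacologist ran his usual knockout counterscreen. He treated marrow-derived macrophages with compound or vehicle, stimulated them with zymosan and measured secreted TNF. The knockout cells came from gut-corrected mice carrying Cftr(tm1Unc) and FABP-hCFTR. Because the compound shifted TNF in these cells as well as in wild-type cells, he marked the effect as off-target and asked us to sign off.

A compound can act on knockout cells either because it hits something else or because its target is still present. Here the second explanation is a real possibility. The human CFTR transgene that corrects these animals' intestines is also expressed in their macrophages, so the inhibitor may have been acting on CFTR in both cultures. Channel activity from the transgene has not been established in these cells, which leaves either reading open.

We cannot approve the off-target label. He should rerun the counterscreen using null donors that carry no rescue transgene, alongside their wild-type littermates. Adding the transgene to the control group would leave the target in both arms.

He should also qualify the macrophages before dosing. That means separate RT-PCR assays for human CFTR and the disrupted part of mouse Cftr, using DNase-treated RNA, positive controls for each species and reactions lacking reverse transcriptase. A blot with an antibody reactive to both species should follow. If the TNF shift persists in cells with neither form, he can call it off-target.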